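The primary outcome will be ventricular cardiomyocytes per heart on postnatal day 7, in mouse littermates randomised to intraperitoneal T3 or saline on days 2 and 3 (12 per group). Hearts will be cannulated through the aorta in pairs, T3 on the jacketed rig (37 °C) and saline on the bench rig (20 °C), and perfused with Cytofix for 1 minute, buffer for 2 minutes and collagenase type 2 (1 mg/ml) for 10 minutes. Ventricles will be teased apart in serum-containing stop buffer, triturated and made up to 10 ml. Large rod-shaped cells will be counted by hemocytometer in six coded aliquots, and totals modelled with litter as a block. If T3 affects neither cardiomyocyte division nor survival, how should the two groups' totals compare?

The hemocytometer responds to cells that have been released singly and still look like large rods. Each total is therefore the true cardiomyocyte number multiplied by the fraction recovered and recognised. Cells left in fragments or clumps, or broken by trituration, disappear from the count just as if they had never existed. Equal true numbers give equal totals only if recovery matches.

T3 itself could alter recovery by changing the matrix or making cells larger and more rod-like. That effect is plausible but of uncertain size, and thorough digestion would limit the matrix contribution. A much larger difference is built into the procedure, since every T3 heart is digested at 37 °C and every control at 20 °C. At a rough twofold change per 10 °C, collagenase works about three times more slowly on the bench rig. Ten minutes there resembles only three or four minutes of warm digestion, and the stop buffer and dilution leave little opportunity to catch up. Recoveries of, for illustration, 80% and 60% would already create an apparent 33% increase, and the real gap could well be wider.

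Warm Cytofix also acts faster, which could make the T3 hearts somewhat harder to digest while preserving their rods better. One minute of fixation is unlikely to cancel the digestion difference. Coded aliquots and litter blocking cannot help, because rig and treatment coincide completely.

Even with no effect on division or survival, the T3 group should therefore give higher totals, probably substantially higher, falsely suggesting extra cardiomyocytes. Both groups should be perfused at 37 °C, verified at the cannula, using one rig in randomised order or two matched rigs balanced across treatments. Digestion should leave minimal residue in both groups, and any increase should be confirmed by stereology in intact hearts, allowing for binucleation.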